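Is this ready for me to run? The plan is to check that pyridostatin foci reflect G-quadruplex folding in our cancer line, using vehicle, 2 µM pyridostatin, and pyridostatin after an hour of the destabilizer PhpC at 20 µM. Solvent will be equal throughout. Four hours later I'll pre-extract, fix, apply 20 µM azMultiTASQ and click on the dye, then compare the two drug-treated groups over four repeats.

A second drug usually raises the question of extra solvent, but that's matched. What remains unmeasured is what the opposing drug does when there's nothing to oppose. Any signal that such a control creates gets charged to the stimulus, making the stimulus look harder to block than it is.

I'd be attributing every extra focus in the combination to pyridostatin, and might wrongly report that its foci don't depend on folding. Yet PhpC alone can increase azMultiTASQ counts after pre-extraction, approximately 1.5-fold in nuclei and 4.5-fold in cytoplasm. The support is sparse and the mechanism unknown, but that is enough to bury my result.

So the plan needs one more condition in every repeat, five hours of 20 µM PhpC alone. With nuclei and cytoplasm scored separately, I'll ask whether pyridostatin raises counts less over that baseline than over vehicle. I'll test the log of the ratio between those two fold changes across repeats, and verify that fewer foci are added in absolute terms as well.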